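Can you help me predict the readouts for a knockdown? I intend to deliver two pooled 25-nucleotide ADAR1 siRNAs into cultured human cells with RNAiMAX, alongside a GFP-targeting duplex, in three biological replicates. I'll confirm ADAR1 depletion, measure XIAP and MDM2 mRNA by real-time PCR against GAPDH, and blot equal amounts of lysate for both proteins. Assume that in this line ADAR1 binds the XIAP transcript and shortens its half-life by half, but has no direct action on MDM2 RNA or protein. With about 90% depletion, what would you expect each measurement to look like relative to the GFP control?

Steady-state mRNA abundance is proportional to half-life when transcription is unchanged. If ADAR1 halves the XIAP half-life, it doubles the decay rate, so complete removal would double the transcript. If its effect scales with its abundance, 90% depletion lowers the decay rate from 2 to about 1.1 in relative units, giving a rise of about 1.8-fold.

The GFP duplex controls for lipid and for introducing short RNA, but it cannot cancel consequences of losing ADAR1 itself. Less editing can let endogenous double-stranded RNA activate MDA5 and PKR, inducing interferon and slowing translation. Short-lived MDM2 would be sensitive to this, and equal protein loading would not correct it. To erase the XIAP protein increase, however, synthesis would have to fall by nearly half. That can happen in ADAR1-dependent lines with high interferon signalling, but many lines tolerate a transient, partial knockdown, and nothing given points to a sensitive one. Duplexes of 25 nucleotides are also shorter than the roughly 30 base pairs needed for efficient PKR activation. Stress is therefore an unlikely main driver, and an interferon-stimulated transcript and phospho-PKR would be the checks if MDM2 moved unexpectedly.

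The PCR normalisation also assumes that GAPDH stays constant and that XIAP amplifies equally well in both samples. GAPDH would have to shift by almost a full cycle to hide the effect, which is unlikely in healthy cells. Editing could change primer binding in the XIAP 3′ untranslated region, but an ordinary coding-region amplicon avoids this.

Relative to the GFP control at about 48 to 72 hours, ADAR1 should be near 10%, and XIAP mRNA should be roughly 1.8-fold higher, or a little under one cycle earlier after normalisation. XIAP protein should rise by roughly 1.5 to 2-fold, possibly with a lag. MDM2 mRNA and protein should both remain essentially unchanged.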